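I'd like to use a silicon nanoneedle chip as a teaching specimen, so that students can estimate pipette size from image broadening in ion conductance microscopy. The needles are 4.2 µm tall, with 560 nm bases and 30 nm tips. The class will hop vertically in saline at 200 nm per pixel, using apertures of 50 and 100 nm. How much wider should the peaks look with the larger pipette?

Your exercise treats the probe as a solid shape that traces everything it meets, although it actually stops in response to a signal. With any such instrument, geometric broadening applies only to surfaces that produce enough of that signal. Surfaces nearly aligned with the approach may fail that test.

The signal here is a fall in ion current. Your needles have sides less than 4° from vertical and tips smaller than either opening, so they probably won't bring the current down to the setpoint before the substrate does. Both groups of students are likely to get almost flat traces, with no widths to compare, and to decide that their pipettes or the chip are faulty.

Vertical hopping can erase a sharp needle instead of widening it. For the broadening exercise, use a calibration grid with broad, flat tops. To show the needles themselves, tilt the pipette and hopping axis to about 33° above the chip and hop farther than 7.7 µm. Tell the class to expect steps until they correct the slope and rotate into substrate coordinates. Only a few images support this behaviour, so rehearse both orientations with your own apertures and setpoint, and check the array for damage before the lesson.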